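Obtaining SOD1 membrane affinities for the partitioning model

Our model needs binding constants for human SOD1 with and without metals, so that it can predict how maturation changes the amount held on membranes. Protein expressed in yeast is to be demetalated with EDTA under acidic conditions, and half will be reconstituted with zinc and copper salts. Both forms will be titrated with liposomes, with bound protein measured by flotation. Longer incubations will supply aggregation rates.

1. Compare free cysteine labeling in reconstituted, apo and never-stripped protein before fitting anything. Human SOD1 reconstituted this way loses most of that labeling. Full metal content and normal activity cannot reveal the loss, so the model could assign a preparation effect to maturation.

2. For this comparison, combine 0.5 mg/ml protein and 3 mM freshly dissolved 5 kDa maleimide-PEG in 50 mM MOPS, 0.1 M NaCl and 1% SDS (pH 7). Hold at 37 °C for 3 hours and separate by SDS-PAGE. Tagged chains migrate more slowly. Judge against the never-stripped lane, since buried cysteine can escape the reagent.

3. Record copper and zinc occupancy for every form. Protein from yeast is not necessarily full, and some wild-type preparations hold only about a quarter of their copper.

4. Measure binding and aggregation for all three with one liposome batch. The labeling change may or may not affect membrane affinity, so do not presume either outcome.

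5. If reconstituted protein binds differently from never-stripped protein or fails to aggregate where it does, take the metals out again. Dialyze extensively against 0.1 M sodium acetate, 10 mM EDTA, pH 3.8. An effect of bound metal should leave with the metal.

6. Confirm removal, redo the labeling, and repeat the liposome assays under their original conditions. Include the initial apo stock to show that the assays still work.

7. Choose the model inputs. If apo behavior and labeling both return, enter the difference as a metal effect. If behavior returns without labeling, file the values as those of modified SOD1. If behavior does not return, exclude the batch. In either of these last two cases, fit the model to apo and never-stripped protein, at the measured occupancy rather than at full metalation.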